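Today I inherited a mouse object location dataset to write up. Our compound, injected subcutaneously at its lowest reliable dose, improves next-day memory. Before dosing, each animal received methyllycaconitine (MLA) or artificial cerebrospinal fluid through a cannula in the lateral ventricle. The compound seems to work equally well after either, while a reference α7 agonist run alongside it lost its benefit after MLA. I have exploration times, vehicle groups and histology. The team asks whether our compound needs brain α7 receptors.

A hasty write-up that dismissed this as another inconclusive MLA result would throw away useful evidence. That worry belongs to systemic injection, where so little MLA crosses into the brain that even 10 mg/kg may occupy only about a sixth of the receptors. In that case I would want a blocker with nearly complete measured occupancy, such as NS-6740. These mice received MLA in the ventricle, so it never had to cross from the blood. I can analyze the experiment in the ordinary way.

First, I will check cannula placement in the histology, blind to performance, and exclude misses by the rule set beforehand.

Second, I will calculate each animal's discrimination index, which is time at the moved object minus time at the unmoved one, divided by their sum.

Third, I will compare MLA alone with vehicle for both memory and total exploration, since a change in either would muddy the interpretation.

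Fourth, I will confirm that MLA really reduced the reference agonist's benefit. Experience with this antagonist is mixed across labs, so I want that check from our own infusion dose and schedule.

Fifth, I will fit a model with compound, infusion and their interaction. The interaction and its confidence interval will tell me how much of the benefit MLA could have removed. If that interval includes losing most of it, the data are too imprecise to answer the question.

If the controls hold and the interval excludes a meaningful loss, I will write that the improvement persisted after intraventricular MLA under conditions that blocked an α7 agonist, which argues against a requirement for brain α7 receptors. I see no reason to order a different blocker.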